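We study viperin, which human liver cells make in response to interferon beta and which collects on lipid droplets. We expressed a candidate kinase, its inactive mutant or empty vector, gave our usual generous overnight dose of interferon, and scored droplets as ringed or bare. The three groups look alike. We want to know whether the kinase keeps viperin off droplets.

Start from how a ring arises. Interferon sets the amount of viperin, T. Suppose, as a simple model, that the kinase can keep at most an amount K off membranes, and that loading is proportional to what remains. When T exceeds K, the fractional reduction is 1 − (T − K)/T = K/T. If T is twice K, loading halves. If T is a hundred times K, it falls by 1%. Generous induction can therefore hide a working kinase.

Scoring then turns brightness into yes or no. A droplet five times brighter than the cutoff can lose half its viperin and still count as ringed. You therefore need low induction and a continuous measurement, which gives these steps.

1. Treat control cells with no interferon and with roughly threefold dilutions spanning a thousandfold below your usual dose. Measure viperin abundance and loading.
2. Pick doses where loading is still rising, including the lowest with reliable signal. Retain the usual dose too.
3. Run all three constructs at each dose, confirming similar viperin expression.
4. Find droplets with a lipid dye, so that dim ones are included. Measure background-subtracted viperin intensity at fixed, unsaturated exposure, initially on 20–40 droplets per condition per experiment. Report distributions alongside percent ringed.
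5. For each dose and experiment, calculate 1 − (mean active intensity / mean control intensity). Estimate confidence intervals across experiments.
6. Test viperin phosphorylation directly and, if a known partial inhibitor of loading exists, confirm that the assay detects it.

A reduction that needs catalytic activity and shrinks as interferon rises supports masking. Unchanged intensity throughout the responsive range is a persuasive negative. The capacity model is plausible but unproven, and evidence for masking is thin and comes from another system, so let your own curve set the doses.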